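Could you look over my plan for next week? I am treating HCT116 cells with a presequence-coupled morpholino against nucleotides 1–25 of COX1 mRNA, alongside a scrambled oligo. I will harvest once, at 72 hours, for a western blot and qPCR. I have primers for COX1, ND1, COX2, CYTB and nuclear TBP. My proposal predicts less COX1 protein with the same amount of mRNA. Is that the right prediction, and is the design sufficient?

What stands out is that you are blocking the 5′ end of COX1 in living human cells. There, the mRNA itself can fall fast and far, even though the oligo has no cleaving activity. Unchanged RNA is what you would expect in isolated mitochondria. Predict selective depletion, but test it, because the support is hybridization counting in a single line and other labs' findings are mixed.

First, optimize delivery, beginning near 2 µM with an endosomal delivery reagent. Your binding site is suitably within the first 40 nucleotides.

Second, label new mitochondrial proteins in the presence of emetine. Look for reduced COX1 synthesis by three hours. Your blot will lag by days.

Third, add harvests at 5, 24 and 48 hours, and assess selectivity there. By 72 hours, untargeted messages may sag a little too. Calculate ΔCt as COX1 Ct minus reference Ct, ΔΔCt as treated minus control ΔCt, and fold change as 2^(−ΔΔCt). A selective drop will show against TBP and your three other mitochondrial transcripts. Check that mitochondrial DNA copy number holds.

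Fourth, order a morpholino complementary to a site near nucleotide 200 and confirm that translation continues. It should leave the RNA level alone. Your scramble does not bind, so it cannot distinguish binding from blocking.

Fifth, measure synthesis and RNA after thiamphenicol, with and without the blocker. Together they may deepen the loss. Depletion by the drug but not the internal oligo would favor the proposed cause, impaired translation. Its absence would not discredit your morpholino, since ribosome inhibitors send this mRNA down, up or nowhere in different labs, for reasons still unknown. Claiming degradation would require half-life measurements.

Finally, if you later examine ribosome-bound RNA, sample early and divide its fold change by that of the input. Evaluate any additional target afresh, because a silenced transcript may keep its normal abundance.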